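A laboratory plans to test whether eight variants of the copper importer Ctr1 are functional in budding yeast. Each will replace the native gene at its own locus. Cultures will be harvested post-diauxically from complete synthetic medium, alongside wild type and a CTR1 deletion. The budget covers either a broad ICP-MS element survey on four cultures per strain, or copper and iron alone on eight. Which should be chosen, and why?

Model answer: Variable plasmid copy number is not a concern, since every variant sits at the native locus. What matters is that a transporter is being assessed through nutrients under homeostatic control. Cells may keep necessary elements within narrow limits despite poor delivery, leaving unnecessary ones freer to change. Extra replication helps little if the chosen quantity hardly responds.

Ctr1 supplies the copper on which high-affinity iron uptake depends, yet even its deletion can leave copper statistically normal in these conditions, and iron need not fall either. The narrow design could thus pass an inactive variant as functional. The deletion can, however, at least double molybdenum. This could not be predicted from homeostasis, and its mechanism is unknown. Support for a change in Mo alone is limited, and copper can fall in rich medium.

Choose the broad survey, making sure that it includes Mo. First confirm that the deletion differs from wild type with this medium, harvest and washing. Then flag variants showing high Mo, low Cu or low Fe. Interpret high Mo provisionally as iron deficiency caused by poor copper supply, and test whether added copper or iron reverses it. Compare growth on glycerol with and without those supplements to address the main alternative, mitochondrial dysfunction.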